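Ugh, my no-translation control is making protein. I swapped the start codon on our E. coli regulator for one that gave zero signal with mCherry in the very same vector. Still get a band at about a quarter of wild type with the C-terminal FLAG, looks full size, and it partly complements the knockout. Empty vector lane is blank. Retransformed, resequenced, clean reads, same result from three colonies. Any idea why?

A codon that silences mCherry need not silence your regulator, even in the same vector, because each coding sequence brings its own alternative starts and mRNA folding. Check both possibilities on your gene:

1. A second in-frame start would give a nearly full-size, FLAG-tagged protein. Check the first 30 or so codons, and just upstream, for ATG, GTG or TTG about 5 to 10 bases after a Shine-Dalgarno-like stretch, including the vector's own. Change that codon or silently disrupt the stretch. Losing the band supports it.
2. Your replacement codon may itself initiate in this gene's context, especially if it is one base from ATG. Replace it with a stop. If the band persists, initiation is almost certainly elsewhere.

For a dependable control either way, put two tandem stops downstream of all candidate starts, early within an essential domain, then recheck the blot and complementation. Another codon chosen from the mCherry results could fail the same way.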